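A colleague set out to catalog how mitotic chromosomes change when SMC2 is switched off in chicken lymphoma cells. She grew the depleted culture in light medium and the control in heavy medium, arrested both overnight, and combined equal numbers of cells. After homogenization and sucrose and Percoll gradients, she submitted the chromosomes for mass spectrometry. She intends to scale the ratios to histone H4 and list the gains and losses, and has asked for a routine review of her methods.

Combining cells at the start is standard SILAC practice, but it assumes that both kinds of chromosome withstand isolation equally well. Those without condensin apparently do not. Even in the same tube, their recovery can be about half that of controls, which drags down the ratio of every protein they carry.

The planned H4 scaling is not a dependable remedy. Material that merely co-purifies need not fall with chromosome yield, so the factor that restores the histones may turn steady background into apparent gains. I recommend repeating the preparation and matching the samples after purification.

First, set the depletion time so that roughly 80% of cells still reach mitosis. Partial depletion is an acceptable price for keeping nuclei out.

Second, keep the heavy and light material apart throughout isolation, using the same buffers and spins. Start with surplus mutant cells, and pool around three preparations per condition to average out handling differences.

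Third, quantify DNA in both pools with PicoGreen. Dilute into the linear range, and do this before adding SDS sample buffer.

Fourth, and most importantly, mix equal masses of DNA. Let the smaller pool set the mass m, and draw volume m/c from each, where c is that pool's concentration. Treat the mixture as a single sample from there.

Finally, verify that all four core histones have light/heavy ratios R close to one, and report log2(R_protein/R_H4). SMC2's partners should fall while the bulk of chromosomal proteins stay put. Persistent histone imbalance calls for rechecking the DNA assay and considering a true change before using H4.

The fragility explanation rests on indirect evidence from a single cell line. She can check it by comparing DNA yield per mitotic cell and micrococcal nuclease ladders, since reduced yield with normal spacing indicates poor recovery. She should also reproduce small effects in independent pools and image key proteins in intact cells, because the purified sample contains only surviving chromosomes.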